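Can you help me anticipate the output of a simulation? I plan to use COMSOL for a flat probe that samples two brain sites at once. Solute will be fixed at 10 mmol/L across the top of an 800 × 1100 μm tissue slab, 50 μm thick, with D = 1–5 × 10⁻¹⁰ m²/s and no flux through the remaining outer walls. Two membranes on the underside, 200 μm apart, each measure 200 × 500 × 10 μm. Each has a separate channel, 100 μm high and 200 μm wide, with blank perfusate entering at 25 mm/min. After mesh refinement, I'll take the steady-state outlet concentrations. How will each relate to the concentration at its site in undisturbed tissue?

Without sampling, a slab with a fixed top concentration, sealed walls and no consumption settles at 10 mmol/L everywhere. Both sites therefore share that reference value.

The main consideration is how far the perfusate falls short of equilibrium. Taking 25 mm/min as the mean velocity, each channel carries 0.5 μL/min and passes the 500 μm membrane in 1.2 seconds. Diffusive clearance through the tissue directly above it, DA/L, is only 0.012–0.06 μL/min. If the membrane and perfusate have diffusivities similar to the tissue's, their resistances reduce this to roughly 0.008–0.035 μL/min, with lateral diffusion at the edges adding a little back. Recovery is thus a few percent, and the tissue touching each membrane is substantially depleted.

The membranes might also compete for solute. However, disturbances in this slab decay laterally over about 2L/π, or 32 μm. Across a 200 μm gap, they fall well below 1%, so competition is negligible.

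The two flow-weighted outlet concentrations should be essentially equal and proportional to the undisturbed concentration, at roughly 2–8% of it. That means about 0.2 mmol/L at the lowest D and 0.8 mmol/L at the highest, or less with a more restrictive membrane. Each outlet must be divided by its recovery fraction to give the site concentration. These fractions apply to this model, whose inexhaustible source lies only 50 μm away, and would need separate calibration in real brain.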